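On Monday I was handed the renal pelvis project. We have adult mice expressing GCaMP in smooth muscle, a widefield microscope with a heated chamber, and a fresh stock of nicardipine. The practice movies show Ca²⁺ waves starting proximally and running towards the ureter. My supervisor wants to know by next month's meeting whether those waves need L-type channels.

Dihydropyridines can give opposite answers in mouse renal pelvis. At 1 µM, I can expect nicardipine to leave frequency and spread largely intact, and isradipine to remove the visible waves. Using only our stock could make me dismiss Cav1.3, which is harder to block than Cav1.2 and better represented among the transcripts here. Switching to isradipine could mislead me the other way, since it also inhibits T-type channels.

So my priority is ordering isradipine and the selective T-type blocker TTA-A2. With nicardipine and time-matched vehicle, that makes four groups. I'll pilot three mice in each and let the variance set the final numbers.

Each drug will go from 1 nM to 10 µM in tenfold increments, with ten minutes to equilibrate before each five-minute movie. Any single-dose runs will get ten minutes of baseline and twenty at 1 µM.

I need separate proximal and distal frequencies and amplitudes, because only around half the waves normally arrive distally. A line drawn down the pelvis will give me a space-time map. I'll score each wave as 100 × distance travelled / the longest distance in that movie, keep the early failures, and compare means per mouse. I'll also follow wall motion, since a dark preparation may still twitch.

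If both dihydropyridines suppress waves below 1 µM, I can argue for L-type dependence. If isradipine alone does, my slide will say "isradipine-sensitive waves", with Cav1.3 block, T-type block, or both as candidates. Fewer or shorter waves in TTA-A2 would implicate T-type channels without telling me what isradipine hit. Persistent waves won't establish L-type independence, even with the 60 mM KCl response gone, because depolarised channels are easier to block.

Neither explanation has been tested directly. Naming a subtype would take cell-specific deletion or drug-insensitive channel mutants, and our GCaMP cannot tell me which cell type was affected first.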